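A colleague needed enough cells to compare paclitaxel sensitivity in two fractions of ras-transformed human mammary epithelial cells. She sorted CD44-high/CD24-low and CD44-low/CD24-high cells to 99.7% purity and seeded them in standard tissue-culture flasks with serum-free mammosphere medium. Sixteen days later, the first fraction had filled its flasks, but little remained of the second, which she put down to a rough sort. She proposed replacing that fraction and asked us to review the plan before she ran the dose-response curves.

Choosing mammosphere medium to protect stemness is common, but on adherent plastic it can spoil both arms of the comparison. Attached stem-like cells produce epithelial CD44-low/CD24-high progeny within two weeks, and sorted non-stem cells die. Her full flasks are probably mixed, and replacement non-stem cells would probably be lost again. The medium enriches stem-like cells in suspension largely because the others die, which does not show that it stabilises them.

She should stain the surviving culture to measure its composition, then restart. The change of medium matters most.

1. Sort both fractions to above 99.5% purity.
2. Grow both attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Penicillin/streptomycin can be included, but 1 µg/mL puromycin suits only resistant lines. Both phenotypes can last about a month in these conditions, so schedule the paclitaxel assay within that time.
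3. Measure each fraction's growth and use it to set seeding densities and split intervals, since no optimum is established.
4. Stain for CD44 and CD24 weekly and on dosing day, gating against parental cells. The stem-like culture should stay mesenchymal, vimentin-positive and cytokeratin-14-negative. If epithelial islands appear or CD24 rises, check the medium before re-sorting.
5. Seed a separate aliquot at 5,000 cells per well in ultralow-attachment 96-well plates with mammosphere medium. After seven days, dissociate and reseed. Stem-like cells should form spheres again, while non-stem cells should give only tiny aggregates.

The evidence for this approach is limited, and other laboratories report mixed results. Serum itself is not proven to be the stabiliser, because the media differ in several ingredients. She should verify the choice by keeping both fractions in each candidate medium for 14 days and comparing viability, markers and morphology.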